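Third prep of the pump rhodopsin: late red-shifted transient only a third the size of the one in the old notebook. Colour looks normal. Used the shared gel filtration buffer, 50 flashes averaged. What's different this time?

My best bet is the shared buffer. If this is a sodium pump, the late red-shifted signal is the O intermediate, which shows up less when sodium is scarce or the pH is lower. The colour can look normal either way. Compare the buffer's salt, pH and detergent with the old notebook, and measure the pH yourself.

The quickest test is to add 100 to 200 mM NaCl from a concentrated stock to the same cuvette and repeat. If the late signal grows and the decay near 410 nm speeds up, you have your answer. Exchange the prep into freshly made buffer following the old recipe. That's worth trying on an aliquot even if salt does nothing, since pH and detergent also affect O accumulation, including in proton pumps.

If the shared buffer uses KCl and your pump is KR2, weak potassium pumping may supply some of the remaining signal. That isn't settled, so before using it as a sodium-free control, check it against N-methyl-D-glucamine chloride at the same concentration, pH and residual sodium.

Your existing traces can help too. If the earliest bleach is also down to a third, you're probably exciting fewer molecules, so match the old sample absorbance and check pulse energy and beam overlap. If recovery is incomplete before the next flash, averaging 50 will shrink the signal, so try ten flashes spaced 10 to 20 seconds apart.

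Should none of that restore it, run an aliquot of an earlier prep, if any survives, in the same buffer to separate protein from instrument. Compare the ratio of late signal to initial bleach, which largely cancels concentration and excitation differences.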